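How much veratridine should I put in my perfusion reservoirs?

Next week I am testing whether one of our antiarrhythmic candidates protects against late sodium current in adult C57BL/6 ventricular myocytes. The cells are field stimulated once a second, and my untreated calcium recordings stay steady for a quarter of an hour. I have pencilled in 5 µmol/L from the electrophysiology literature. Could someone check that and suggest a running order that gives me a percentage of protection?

Make it 20 nmol/L to begin with, which is 250 times less than you planned. In paced mouse cells, that can produce transients between stimuli within minutes. At 5 µmol/L, expect irreversible calcium overload and hypercontracture, which would make even a good candidate look useless.

Your number suits clamped cells, where voltage is imposed and sodium exchanges with the pipette. Your cells can gain a little sodium with every beat and then retain calcium through the sodium/calcium exchanger. That buildup is probably why so little veratridine is enough.

Here is how I would run it.

1. Give the cells 30 to 60 minutes in 1 µmol/L Fluo-4 AM. Stimulate at 1 Hz, roughly 10% over threshold, with low illumination and at least 20 frames per second. Reject cells that drift or fire on their own.
2. Spend your first session finding the dose. Start at 20 nmol/L, reduce it if cells progressively shorten, and increase it gently only if they remain regular. You need continuing extra beats and survival to the end.
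3. Take each cell through buffer, veratridine, veratridine plus candidate, and veratridine again, allowing more than two minutes per solution.
4. Film the closing 50 seconds of each period without gaps, save the stimulus times, and count the off-stimulus peaks. Averaging transients can erase them.
5. Use counts from the same cells to calculate percent suppression as 100 × [1 − (mean with veratridine plus candidate)/(mean with veratridine alone)]. Rescue may well be partial.

Events should rebound in the last period; otherwise you may be seeing rundown. Confirm that 50 µmol/L lidocaine reduces them, and try your candidate alone on normal transients. Before calling it a selective late current blocker, measure late current, peak current, and exchanger activity directly.

Support for the exact starting concentration is thin, so let the pilot at your own temperature and bath calcium decide.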